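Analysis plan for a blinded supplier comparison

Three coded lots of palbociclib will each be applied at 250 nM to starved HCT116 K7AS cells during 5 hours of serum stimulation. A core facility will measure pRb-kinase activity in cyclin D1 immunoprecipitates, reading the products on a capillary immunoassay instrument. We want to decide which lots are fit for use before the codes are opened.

Acceptance will depend on lysate pRb phospho-T826. Because its decline at 250 nM is not firmly documented, we will verify induction by serum and suppression by a trusted stock.

Cyclin D1 precipitates alone could fail good lots. Here palbociclib spares their activity and CDK4 T172 phosphorylation while reducing both in p21 precipitates, a dependable contrast still lacking blot quantification. We will measure both precipitates and tabulate them separately.

Lots that lower phospho-T826 comparably to the trusted stock will pass, even if cyclin D1-associated activity persists.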